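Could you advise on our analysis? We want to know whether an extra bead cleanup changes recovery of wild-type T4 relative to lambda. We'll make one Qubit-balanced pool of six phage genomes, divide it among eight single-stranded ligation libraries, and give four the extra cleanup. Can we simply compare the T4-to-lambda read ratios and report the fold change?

You are using one dye to measure DNAs of different chemistry, and a detector can shortchange any form it recognises poorly. That probably happens with T4's glucosylated, hydroxymethylated DNA, which Qubit appears to under-read about threefold. Although multiple displacement amplification loses this DNA badly, ligation retains it fairly well, so it gets around two to three and a half times its nominal share.

To mislead you, though, the excess would have to differ between groups, or you would have to judge reads against the nominal composition. All eight of your libraries come from one pool. Any surplus multiplies both groups' ratios equally and cancels from the fold change.

Go ahead as planned. Take the log ratio for each library, compare the two groups, and back-transform the difference and its confidence interval.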